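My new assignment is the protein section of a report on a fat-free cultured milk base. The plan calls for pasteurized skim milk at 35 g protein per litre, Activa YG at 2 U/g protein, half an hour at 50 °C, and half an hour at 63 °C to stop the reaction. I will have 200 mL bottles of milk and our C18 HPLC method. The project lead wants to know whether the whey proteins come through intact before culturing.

What would justify writing "intact"? It is tempting to rely on undiminished whey peaks, given the enzyme's preference for casein. But with this milk and this treatment, the whey monomer bands fade on a gel as the dose goes up, and the peaks can get bigger all the same. I need the gel more than anything else.

One bottle contains 7 g of protein, so I will add 0, 7, 14 and 21 U to cover 0, 1, 2 and 3 U/g. All four bottles go through the same baths together. A fifth, without enzyme, stays out of the 63 °C bath. That step does next to nothing alone, but I want the preparation's effect clearly separated from heat.

I will load equal volumes of equally diluted milk on 4–20% SDS-PAGE, leaving out the reducing agent and adding milk protein standards. The deciding comparison is β-lactoglobulin and α-lactalbumin in the 14 U bottle against the heated bottle with no enzyme. The other doses show the trend.

Could I call any fading cross-linking? That would take two more checks. I need a sixth bottle with 14 U worth of previously inactivated preparation, run on both the column and the gel, to test the other ingredients. I also need a reducing gel, because disulfide aggregates could account for missing monomer. As for enlarged peaks, co-eluting cross-linked protein is my best guess, and I will word it as one.

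The C18 method is still good for casein monomers. I will not quantify whey in the treated bottles with it, or spend time on another reversed-phase method. If the lead wants a percentage, I will try calibrated densitometry first, since bands judged by eye are only qualitative.

I am ordering the gels today. "Intact" goes in the report only if the bands support it, and otherwise I will write that treatment lowers the whey monomers.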